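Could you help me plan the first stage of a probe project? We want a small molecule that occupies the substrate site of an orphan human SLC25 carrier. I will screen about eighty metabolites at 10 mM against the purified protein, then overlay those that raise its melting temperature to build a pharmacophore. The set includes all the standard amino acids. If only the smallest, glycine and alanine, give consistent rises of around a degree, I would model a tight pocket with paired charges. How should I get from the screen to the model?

A rise in melting temperature measures stabilization, and a compound can stabilize a carrier without being its substrate. Glycine and alanine do this to several SLC25 proteins at 10 to 50 mM. Their resemblance would make a persuasive overlay, yet you could get the same pair from a carrier of something entirely different. Even with every larger amino acid inactive, those two hits would not establish a preference for small, neutral molecules.

Before modelling, find out which hits belong to your protein in particular.

First, prepare several other family members with established substrates unlike your hits, such as the ADP/ATP, phosphate and dicarboxylate carriers. Match the buffer, detergent and lipid to those of your target.

Second, run all the hits on all the proteins at both 10 and 50 mM, in triplicate. Include glycine even if it missed your first list, and include compound-free samples of every protein.

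Third, calculate each shift by subtracting the protein's own compound-free melting temperature from its melting temperature with the metabolite.

Fourth, lay out the shifts with compounds as rows and proteins as columns, making one table per concentration. Read across each row. This comparison matters more than the ranking on your target, because a true substrate may add under two degrees. A fixed cutoff could discard it, and a borrowed background value may not fit your protein.

Fifth, set aside compounds that move the other carriers about equally. They might still bind weakly, but their shifts are most plausibly general stabilization and should contribute no features to the model. Send compounds that act only on your target, or clearly more strongly on it, to a transport assay. Glycine and alanine are eligible on the same terms.

Build the pharmacophore from the substrates confirmed there. If every hit is shared, record that there is no convincing candidate, postpone the modelling and expand the library.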